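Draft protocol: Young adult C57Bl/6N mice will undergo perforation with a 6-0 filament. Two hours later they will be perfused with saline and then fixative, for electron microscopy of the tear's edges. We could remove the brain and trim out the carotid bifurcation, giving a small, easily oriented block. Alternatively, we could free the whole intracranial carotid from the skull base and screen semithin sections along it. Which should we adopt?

Comments: Blood in the lumen obscuring the wall is little concern, as the saline perfusion will clear it.

What separates the options is that the first trusts a blindly advanced tip to stay inside a curved tube. Something stiff tends to hold its line when the tube turns, and may pierce it there.

This is probably what happens where the internal carotid bends on entering the skull. In C57Bl/6 mice, most punctures appear in that proximal stretch, with only occasional ones at the bifurcation. The small block would often give you excellent micrographs of unpunctured wall. Adopt the second option, bearing in mind that its landmarks still await histological validation.

1. Check the exit in freshly euthanized pilots, leaving your filament in place about 2 mm beyond resistance.
2. In study mice, ease the brain back and cut the artery, in full view, flush with the carotid canal's inner opening.
3. Cut distally past the bifurcation, retaining short lengths of both cerebral branches, because sites vary.
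4. Screen from the proximal end for a breach with intact vessel on either side.
5. If it is absent or meets the cut edge, examine the stump in the skull base.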